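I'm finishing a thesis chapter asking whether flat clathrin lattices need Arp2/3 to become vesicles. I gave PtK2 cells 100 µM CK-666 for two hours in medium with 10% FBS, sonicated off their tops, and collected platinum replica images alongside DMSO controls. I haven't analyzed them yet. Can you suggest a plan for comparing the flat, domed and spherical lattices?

Start with the actin in those images, scoring the share of lattices that touch branched networks in each condition. With 10% FBS present, expect many networks to have escaped inhibition, making similar shape counts uninformative. If so, repeat after about 18 hours in 0.1% FBS, using 200 µM CK-666 for 4 hours without raising the serum. Your baseline must be a DMSO group on that same schedule, because serum withdrawal also enlarges flat lattices. The timings are not established minimums. Rescore the branches, and compare shapes once most treated lattices are free of them.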